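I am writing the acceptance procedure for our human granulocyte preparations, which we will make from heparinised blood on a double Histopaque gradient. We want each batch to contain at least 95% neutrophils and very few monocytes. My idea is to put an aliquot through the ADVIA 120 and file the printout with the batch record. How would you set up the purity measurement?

That printout could fail a good batch. After Histopaque, human neutrophils show less peroxidase staining, possibly through myeloperoxidase release, and the ADVIA 120 counts some as monocytes even in nearly pure granulocytes. Retain only its total, which the mislabelling does not alter. For purity, cytospin the same batch, stain it by Pappenheim's method and identify several hundred cells by appearance, counting more near your cutoff. This peroxidase-independent approach has served in practice, although it has not been benchmarked numerically against the analyser. Apply your 95% limit to the microscope result.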